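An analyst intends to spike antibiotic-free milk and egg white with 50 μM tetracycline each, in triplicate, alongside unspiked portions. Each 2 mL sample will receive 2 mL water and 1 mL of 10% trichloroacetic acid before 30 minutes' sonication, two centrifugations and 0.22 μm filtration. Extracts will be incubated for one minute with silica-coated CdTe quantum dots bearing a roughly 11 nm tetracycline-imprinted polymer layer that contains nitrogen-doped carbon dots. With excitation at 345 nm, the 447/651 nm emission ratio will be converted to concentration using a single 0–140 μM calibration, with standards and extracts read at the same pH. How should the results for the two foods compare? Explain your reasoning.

Both foods undergo the same dilution, from 2 mL to 5 mL, so complete recovery gives about 20 μM tetracycline in each extract. Trichloroacetic acid precipitates most protein and releases tetracycline from proteins and metals, while centrifugation and filtration remove most scattering material.

The main remaining difference is mineral content. Milk extract could contain roughly 10 mM calcium, far more than egg white extract, while both contain sodium. Neither ion is an efficient quencher, however. Strong quenchers such as copper and iron are present only in traces, and silica shields the CdTe reference. Calcium can also complex tetracycline if the reading pH is neutral or alkaline. That binding is reversible, and the complex still absorbs near-ultraviolet light, so some bias in milk is more plausible than loss of most of the response. The unspiked portions will reveal direct effects on the sensor, although only a spiked extract would measure a change in slope.

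The two foods should therefore give similar results, with 447 nm emission quenched against a nearly steady 651 nm signal. Each should read near 20 μM in the extract, or near 50 μM after the 2.5-fold correction and allowance for any assay dilution. Unspiked portions should read near zero.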